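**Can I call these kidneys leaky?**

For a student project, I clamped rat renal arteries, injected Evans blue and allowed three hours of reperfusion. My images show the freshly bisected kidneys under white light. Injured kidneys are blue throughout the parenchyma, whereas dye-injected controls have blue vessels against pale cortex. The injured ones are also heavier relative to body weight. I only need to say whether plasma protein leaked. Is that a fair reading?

**Best answer:** Yes. Evans blue becomes misleading when you look for escaped dye in thin, fixed sections by brightfield. Tubules can appear colorless there despite extensive leakage, and you need an albumin antibody to locate it.

You photographed fresh kidney halves, where leaked dye is readily visible. Diffuse parenchymal blue against pale controls is the ordinary sign of gross leak, and the extra weight supports it. Present the groups under matched lighting, give 100 × kidney weight / body weight for each animal, and report that the injured kidneys leaked.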